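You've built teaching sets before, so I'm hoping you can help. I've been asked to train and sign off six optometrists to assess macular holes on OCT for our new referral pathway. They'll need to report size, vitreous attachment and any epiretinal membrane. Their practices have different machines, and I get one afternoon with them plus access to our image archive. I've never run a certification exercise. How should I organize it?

Use the afternoon for teaching and supervised practice, then sign people off on an independent test and scans from their own machines.

1. Write a one-page protocol and reporting form. Define size as the narrowest gap, parallel to the RPE, on the slice where that gap is widest. Ask for a radial scan centered on the hole (about 24 lines) where available, because holes are often oval and horizontal slices can miss the long axis. Use the IVTS groups (small up to 250 µm, medium up to 400, large above that). Record vitreous as attached at the fovea, released or uncertain, and membrane as present, absent or uncertain.
2. Choose about 10 teaching and 20 test cases, plus a resit set. Use anonymized full volumes and radial sets, because choosing the slice is part of the skill. Include oval holes, lamellar holes, pseudoholes, traction without a hole and poor scans, ideally from their makes of machine.
3. Have two experienced graders read everything independently and resolve differences. Their agreement shows what you can fairly demand.
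4. Spend about 45 minutes demonstrating, 90 on individual practice with discussion, and 30 on scan quality and referral urgency. Test the viewers beforehand, and ask everyone to send a sample scan in advance so you know their software.
5. Set the pass mark before the test, which they can take remotely. I'd start with no missed full-thickness holes, 80% of sizes within 50 µm or 10% (whichever is larger), and 85% agreement on vitreous and membrane. Score the measurement itself, since near-identical readings can straddle a category boundary.
6. Make sign-off provisional until you've reviewed about five of their own scans, including caliper screenshots. Holes are uncommon in practice, so accept other macular cases for scan quality and review every early hole referral. Anyone who fails gets feedback and fresh cases.

If remote viewing isn't possible, shorten the practice and test on 12 cases that afternoon.

Have each person save a dense macular preset, measure in true 1:1 scale where available, and report the scan pattern with the raw size. If they only have horizontal scans, they should flag readings within about 40 µm below a cutoff as possibly belonging in the next group. Above all, make clear that an uncertain measurement should never delay referring a suspected full-thickness hole.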